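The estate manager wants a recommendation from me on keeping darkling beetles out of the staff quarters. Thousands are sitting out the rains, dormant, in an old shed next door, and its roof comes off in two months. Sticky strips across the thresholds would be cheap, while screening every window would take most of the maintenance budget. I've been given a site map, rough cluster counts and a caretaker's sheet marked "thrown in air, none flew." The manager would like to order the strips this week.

Choosing strips alone assumes that these beetles can only walk, and my sole evidence for that is a toss. Dormant darkling beetles may drop without responding even when they can fly. Worse, removing the roof will let rain in, and wetness is just what could send them into the air. I need to settle this before anyone orders anything.

I'll offer them a wet surface that they must fly to leave. That means an earthen tile in a plastic tray, with water added until half the tile is covered. The exposed part must be wet and completely ringed by water. If it touches a wall, they may walk out and I'll learn nothing.

First comes a small pilot with dormant beetles from the shed, some tossed and others put on the tile. The approach has only qualitative backing from one tropical species, so I want to see how ours behave, including whether they cross water. With no standard duration to follow, I'll time the departures and allow a generous margin beyond the slowest.

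Next I'll pick about 20 at random, put them on the tile and wait. I'll tally flights, beetles remaining and water entries separately, then report flights over the total tested. They might trigger one another, but I would only need single tests for independent observations. I'll repeat this monthly until after they rouse, including just before the roof work, at the same hour with the same depth and cutoff.

If they fly in either test, I'll advise that threshold strips cannot be relied on and that the windows need screening. Takeoff won't tell me their range, so I won't quote a safe distance.

If nothing flies, I'll try active beetles when obtainable and a different escape stimulus. Even then, I can't promise they are grounded or claim wasted muscles without dissection. For now, the order should wait.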